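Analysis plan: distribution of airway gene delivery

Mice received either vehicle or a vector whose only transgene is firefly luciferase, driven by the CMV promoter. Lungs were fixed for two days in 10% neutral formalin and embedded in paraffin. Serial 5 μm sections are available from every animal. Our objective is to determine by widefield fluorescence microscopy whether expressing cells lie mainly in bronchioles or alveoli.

Detection will use routine immunofluorescence. Starting with antibodies can waste time when tissue contains abundant TagGFP2 or mScarlet, which may still glow after dewaxing, although survival varies between laboratories and needs checking against a stained neighboring section. Our transgene is luciferase, which is not a fluorescent protein, so there is no native reporter fluorescence to preserve.

We will therefore dewax, rehydrate, retrieve antigen, block, and apply anti-luciferase and a fluorescent secondary antibody. After mounting with DAPI, we will score both compartments against vehicle controls imaged at identical settings.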